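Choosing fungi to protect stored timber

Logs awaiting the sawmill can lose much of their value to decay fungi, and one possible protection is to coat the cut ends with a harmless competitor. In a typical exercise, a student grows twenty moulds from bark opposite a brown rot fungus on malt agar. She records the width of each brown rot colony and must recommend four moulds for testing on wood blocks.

Width records how far a fungus spread, but it cannot show whether the hyphae are still alive. One competitor may stall a colony without harming it, while another destroys it after it has expanded. Choosing the narrowest colonies can therefore discard most of the lethal competitors.

Survival needs its own measurement. Cut an equal plug of brown rot mycelium from the same position on every dish, away from the competitor, and place it on new agar. When plugs from unpaired colonies have grown well, calculate vitality as 100 × treated regrowth/unpaired regrowth, leaving out the plug itself. Values near 100 indicate recovery, and zero suggests death. If the competitor grows out instead, the result is unresolved.

Run at least two decay strains in triplicate, since one may survive what kills another. Include an inactive isolate and brown rot paired with itself, because merely sharing a dish restricts growth.

Recommend moulds that greatly lower vitality in at least one strain and restrict the others beyond these baselines. Include a strong reversible inhibitor too, as only the blocks can show which type protects wood.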